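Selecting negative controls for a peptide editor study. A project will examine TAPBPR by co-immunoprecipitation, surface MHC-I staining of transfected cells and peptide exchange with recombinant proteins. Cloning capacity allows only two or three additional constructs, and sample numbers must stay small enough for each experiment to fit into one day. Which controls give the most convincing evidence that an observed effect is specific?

The most convincing control is a TAPBPR mutant that folds and expresses normally but cannot bind folded MHC-I, provided you check that it is inactive in each assay. I would use the established TN5 mutant (I261K) and spend two constructs on it, one full length and one soluble, each tagged exactly like wild type. Use the third for an editing loop mutant if you want to separate editing from binding, or otherwise for an unrelated membrane protein with the same tag and localization.

For co-immunoprecipitation, run empty vector, wild type and TN5, ideally in TAPBPR knockout cells. Lyse in 1% digitonin and blot inputs and eluates for TAPBPR, MHC-I heavy chain and an unrelated membrane protein such as transferrin receptor. Those six lanes cover bead background and incomplete solubilization. Loss of MHC-I only counts if you recover similar amounts of both baits.

For surface staining, split cells from the same three transfections and compare them at matched expression, using the tag or a cotransfected fluorescent marker. Include a viability dye and a fluorescence-minus-one control, and costain for transferrin receptor to catch general trafficking effects. This tells you more than an isotype control would.

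For peptide exchange, compare MHC-I plus fluorescent peptide with buffer, wild type or equimolar TN5. Add peptide alone, peptide plus TAPBPR without MHC-I, and the full reaction with a 100-fold excess of unlabeled binding peptide. In triplicate, that is 18 wells covering spontaneous exchange, probe sticking and groove specificity. Purify both proteins in parallel and compare their gel filtration profiles and melting temperatures, since a misfolded mutant would also look inactive.

If a day gets crowded, drop technical replicates before controls, and repeat each experiment on three separate days. Should TN5 express poorly, TN6 is another established mutant with impaired binding.

If your staining measures rescue in tapasin knockouts, choose the constructs differently. Overexpressed full-length TN6 still restores surface HLA-A\*02:01, probably by chaperoning nascent molecules, so don't assume TN5 will be negative either. Make soluble TN6 plus wild-type and TN6 luminal domains on the HLA-G transmembrane domain. That anchor lets TAPBPR reach the surface, and only the wild-type version should rescue.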